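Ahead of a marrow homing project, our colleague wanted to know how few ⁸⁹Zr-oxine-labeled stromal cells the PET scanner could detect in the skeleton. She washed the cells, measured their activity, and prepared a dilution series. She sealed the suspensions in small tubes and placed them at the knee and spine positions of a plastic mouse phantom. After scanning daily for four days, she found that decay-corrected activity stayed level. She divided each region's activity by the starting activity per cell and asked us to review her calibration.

The usual approach converts regional activity directly into cell number, and its flaw is that label can move independently of cells. In a living mouse, dying cells release zirconium that travels through blood and lodges in bone. That situation calls for deferoxamine before injection and throughout imaging, so that the loose metal is excreted.

Her suspensions, however, were sealed in tubes. Even if every cell died, the zirconium would stay where she put it, with no circulation to carry it and no bone to collect it. Each tube's activity still represents the number of cells loaded, so her calculation is right and a chelator would add nothing.

She should continue as planned, correcting all readings to the labeling measurement with the 78.4-hour half-life and subtracting a blank tube. Plotting measured against loaded activity will show how much signal the small volumes lose through limited resolution. The detection limit is the smallest load that repeatedly stands clear of the blank, reported with the scan duration and activity per cell.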